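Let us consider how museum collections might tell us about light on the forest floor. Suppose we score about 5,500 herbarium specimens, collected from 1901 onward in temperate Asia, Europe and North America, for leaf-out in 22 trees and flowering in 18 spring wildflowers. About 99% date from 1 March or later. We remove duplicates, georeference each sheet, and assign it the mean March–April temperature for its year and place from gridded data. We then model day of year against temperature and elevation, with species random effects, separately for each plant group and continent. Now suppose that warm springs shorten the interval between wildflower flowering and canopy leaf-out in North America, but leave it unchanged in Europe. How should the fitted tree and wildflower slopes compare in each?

I picture a wildflower under the leaf litter and a tree bud overhead. Both have passed through winter chilling and are accumulating warmth, one mostly through the soil and the other through the air. When a collector presses either, development essentially stops, so the sheet preserves its stage on the recorded date, however long it then sits in a cabinet.

My first concern is whether March–April temperature describes what the plant felt before collection. A flower picked in February experienced none of it, but only about 1% of specimens predate March, far too few to drive the slopes. A March flower still misses April, and a May bud feels later warmth too. That blurs the predictor somewhat, but the window covers much of the warming that drives both events, and both groups are being measured against the same index of a warm spring.

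I also wonder about the wait between a flower opening and someone collecting it, which could be a week or two. A consistent lag shifts the intercept and leaves the slope alone. To erase or reverse the comparison, the lag would have to change with temperature differently for trees and wildflowers, by as much as their true difference in sensitivity. Nothing here suggests that, and these fairly brief spring stages limit the room for it.

The interval is leaf-out day minus flowering day, so its change per degree is the tree slope minus the wildflower slope. I expect negative slopes throughout, with the tree slope more negative than the wildflower slope in North America and the two about equal in Europe. Purely as an illustration, slopes of −4 days per °C for trees and −3 for wildflowers would cost North American wildflowers one day of open canopy after flowering per degree, while parallel European lines would preserve the interval.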